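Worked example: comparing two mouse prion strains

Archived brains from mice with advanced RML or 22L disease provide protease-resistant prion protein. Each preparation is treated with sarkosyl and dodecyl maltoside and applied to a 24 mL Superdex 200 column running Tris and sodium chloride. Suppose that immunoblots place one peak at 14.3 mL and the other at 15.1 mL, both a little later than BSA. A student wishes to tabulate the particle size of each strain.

Peaks like these probably form when large particles lodge on the matrix and are washed free by the sample's trailing micelles, which are about 70 kDa. Calibration then suggests a few subunits, although protease-resistant particles from advanced disease mostly span hundreds of kilodaltons to megadaltons, depending on the laboratory. Small oligomers can be the main species in early infection or freshly amplified material. Not every laboratory sees the same behavior, so examine each strain as follows, giving step 4 the greatest weight.

1. Assay every fraction from ahead of the void to well beyond the micelles, naming each by its volume.
2. Run a detergent blank at the sample's concentration, and do not credit protein with any scattering peak it duplicates. Micelle concentration, (total detergent − critical micelle concentration) / aggregation number, can vastly exceed particle concentration.
3. Add both detergents to the eluent and repeat. Movement to about 9–13 mL points to adsorption and should not be assumed to show reassembly.
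4. Layer each load and peak onto sucrose or iodixanol velocity gradients, with monomer and size standards in parallel and detergent in one gradient. Match sample density to the uppermost layer to avoid concentration and reaggregation there. Small oligomers stay near the top, while large multimers travel down.
5. Compare fractions before and after a 300 kDa filter. Heavy loss supports large size, but could also reflect membrane binding.
6. For a rough mass, centrifuge samples and standards without a gradient, varying force at constant time. Locate the force at which the upper supernatant has half the concentration of the lower. Extrapolate from the standards' plot of log mass against log force. Elongated shape and bound lipid probably make this an underestimate.

If the methods disagree, tabulate sedimentation bounds with tissue source, disease stage and standards. Without these checks, enter "size undetermined, probably large multimers" for both strains. The gap between their peaks does not establish a size difference.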